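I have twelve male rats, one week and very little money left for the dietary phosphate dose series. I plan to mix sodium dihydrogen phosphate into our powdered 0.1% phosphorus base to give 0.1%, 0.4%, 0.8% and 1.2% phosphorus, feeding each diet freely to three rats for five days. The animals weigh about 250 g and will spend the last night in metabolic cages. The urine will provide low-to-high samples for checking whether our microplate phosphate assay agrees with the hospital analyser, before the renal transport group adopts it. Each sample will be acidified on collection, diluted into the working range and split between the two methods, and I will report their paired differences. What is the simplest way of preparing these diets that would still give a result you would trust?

My first thought is that the phosphate salt also adds sodium and acid, and slightly dilutes the base diet. That would matter if I were attributing a renal response to phosphorus. Here, though, I only need urine spanning a useful range, and each sample is compared with itself. Unequal food intake or imperfect mixing changes both methods' input equally.

Could the accompanying changes affect one assay more than the other? Acidification and dilution should shrink differences in pH and salt, and any remaining sensitivity to real urine is something I would want the comparison to reveal. Precipitation is addressed by acidifying, while spilled food would raise phosphate in both halves. I therefore see no reason to buy sodium-matched diets.

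Is five days enough? Renal phosphate excretion adjusts within hours to days, so I expect a wide spread. The lowest diet might even leave too little to quantify. Twelve samples will give only rough limits of agreement, but fancier diets would not improve that.

For quantities, I allow 3 rats × 5 days × 25 g = 375 g per diet, so 500 g is enough. The anhydrous salt is 31/120, or 25.8%, phosphorus. The three supplemented batches need an extra 0.3%, 0.7% and 1.1% of 500 g, which is 1.5, 3.5 and 5.5 g of phosphorus. Dividing by 0.258 gives about 5.8, 13.6 and 21.3 g of salt.

I would keep your plan, mixing each amount into a little base, then making up to 500 g, with plain base for the lowest group. I would check the bottle, since a hydrate needs more, and dilute the lowest group's urine sparingly to keep it measurable. I am confident this will give suitable samples for revealing any substantial disagreement between the methods.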